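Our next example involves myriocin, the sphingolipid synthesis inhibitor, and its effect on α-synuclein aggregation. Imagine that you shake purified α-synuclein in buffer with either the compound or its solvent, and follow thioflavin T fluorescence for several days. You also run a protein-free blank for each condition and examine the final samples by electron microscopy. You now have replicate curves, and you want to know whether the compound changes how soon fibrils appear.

These curves arise as dye binds fibrils assembling in solution. Had you counted puncta in treated yeast, you would need membrane-anchored GFP for comparison, since blocking sphingolipid synthesis can make even that inert protein cluster and hinder growth. Your wells, though, hold purified protein in buffer, with no lipid synthesis or membrane delivery to disturb.

Solvent is thus the right control. Subtract the matching blanks, find each curve's time to half its plateau, and compare those times between treatments. Then use your micrographs to confirm that the signal represents fibrils.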